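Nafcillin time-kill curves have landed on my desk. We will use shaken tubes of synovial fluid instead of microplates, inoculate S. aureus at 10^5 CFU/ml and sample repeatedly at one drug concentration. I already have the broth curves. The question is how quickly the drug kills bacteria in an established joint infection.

The usual move would be to add drug at inoculation, but that models prophylaxis. Established infections can contain microscopic aggregates or visible clumps, which may die at different rates, so size should define my time zero. I will dose some tubes at 5–30 µm, expected near 6 hours, and others at visible clumping, near 9, dispersing every sample before counting. Reported timings conflict, so I will first image a trial run in these very tubes. I need both curves before making any general claim about nafcillin.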